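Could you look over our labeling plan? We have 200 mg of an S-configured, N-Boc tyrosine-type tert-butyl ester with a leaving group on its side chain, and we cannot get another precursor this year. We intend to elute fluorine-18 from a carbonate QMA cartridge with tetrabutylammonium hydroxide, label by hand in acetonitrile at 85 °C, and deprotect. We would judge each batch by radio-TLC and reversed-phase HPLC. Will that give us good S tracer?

Change the eluent to tosylate and add a chiral measurement. This kind of Boc ester partly racemizes during heated labeling, and neither of your assays separates the enantiomers. Expect to lose about 20 points of enantiomeric excess (ee) with hydroxide and about half that with tosylate. Base is the likely cause, and even aqueous tosylate leaves a carbonate cartridge near pH 9.

1. Find chiral HPLC conditions that resolve a racemic standard. Measure your precursor, using the peak areas in ee = 100 × (S − R)/(S + R). A low value here means that its synthesis needs fixing.
2. Rinse a 46 mg carbonate QMA cartridge with 2 mL of water only. Omitting bicarbonate lowers the pH of an aqueous eluate, although it may or may not help the ee.
3. Trap the fluoride and wash with 0.5 mL of anhydrous methanol.
4. Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
5. Evaporate for 5 minutes at 60 °C under reduced pressure and argon.
6. Add 5 mg of precursor in 0.5 mL of anhydrous acetonitrile and heat for 5 minutes at 85 °C.
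7. Measure the product's ee and compare it with the starting value. Should the ester enantiomers coelute, hydrolyze the product in 6 M HCl at 120 °C for 10 minutes, neutralize it and use a teicoplanin column. Treat a standard of known ee alongside it to reveal any change caused by hydrolysis.

When you can order again, an N-trityl tert-butyl ester is the best bet. It gives essentially one enantiomer even with hydroxide, though differences other than protection may contribute. For this year, label with tosylate, expect roughly 90% ee from an enantiopure precursor, and report the measured value with your tracer.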